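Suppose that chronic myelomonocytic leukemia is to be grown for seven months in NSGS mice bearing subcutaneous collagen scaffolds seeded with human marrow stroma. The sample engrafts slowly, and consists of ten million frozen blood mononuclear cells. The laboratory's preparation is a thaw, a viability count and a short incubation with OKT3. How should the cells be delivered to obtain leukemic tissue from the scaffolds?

Begin by asking whether the preparation finishes its job in the tube. An antibody that only coats its targets leaves their disposal to the recipient, so its success may depend on where they land. Clearance is probably better in the circulation than in a niche, although this remains untested.

The targets here are the patient's T cells. Injected into a scaffold, they might persist, outgrow the slow leukemia and cause graft-versus-host disease, costing both mice and sample.

That can happen when unsorted, poorly engrafting acute myeloid leukemia is treated with OKT3 and injected into ossicles or bone. Intravenous cells are less prone to it and colonize established ossicles about as well, without irradiation. Findings vary between laboratories, and neither observation is assured for this disease or scaffold.

Therefore pilot the intravenous route. Incubate with 1 µg OKT3 per million cells for 15–30 minutes, and inject 0.4–1.0 million unwashed cells per mouse. Score human CD3 and myeloid markers separately each month, and examine the scaffolds at harvest. If homing proves inadequate, physically deplete T cells before injecting locally.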